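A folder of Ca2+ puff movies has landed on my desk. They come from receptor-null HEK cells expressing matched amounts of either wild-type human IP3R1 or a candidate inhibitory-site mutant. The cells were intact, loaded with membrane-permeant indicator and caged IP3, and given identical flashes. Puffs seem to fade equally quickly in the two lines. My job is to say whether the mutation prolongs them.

Dismissing this match as an ATP artifact would be a hasty mistake. That concern arises when a solution supplies saturating free ATP, such as 5 mM without Mg2+, which can hide impaired inhibition. These cells were intact, so their ATP was mostly bound to their own magnesium.

I'll analyze the movies normally, measuring each puff's decay time, summarizing by cell and estimating the genotype difference with a confidence interval that accounts for imaging day. If that interval sits tightly around zero, I'll report no detectable slowing of puff decay.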